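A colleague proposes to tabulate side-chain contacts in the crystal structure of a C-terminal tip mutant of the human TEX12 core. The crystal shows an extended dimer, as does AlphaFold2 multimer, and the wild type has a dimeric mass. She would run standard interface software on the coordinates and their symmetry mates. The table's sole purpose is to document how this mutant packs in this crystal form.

Her approach is sound. These coordinates mislead when they stand in for the dissolved wild-type TEX12 core, whose dimer is far shorter despite having the same number of chains. That use would require a solution measurement of shape. Her table concerns only the mutant within its lattice, and the crystal structure is direct evidence for those contacts, whatever makes the protein behave differently in solution. She should run the software as planned, list the residue pairs, distances and buried areas, and name the mutant and crystal form in the heading.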